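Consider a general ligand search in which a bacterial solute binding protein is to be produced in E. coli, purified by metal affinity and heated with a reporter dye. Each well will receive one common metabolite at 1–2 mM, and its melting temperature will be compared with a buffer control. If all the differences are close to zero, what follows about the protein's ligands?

Concluding that none of the metabolites binds could miss the real ligand. To see why, start with how a shift arises.

For a ligand that binds only folded protein, the stabilisation is RT ln(1 + L/Kd), where R is the gas constant, T is absolute temperature, L is free ligand concentration and Kd is the dissociation constant. If the control already contains free ligand at L₀, the measured gain becomes:

ΔΔG = RT ln[(Kd + L)/(Kd + L₀)]

Any host ligand would thus reduce the gain, but millimolar additions should normally leave it positive. The model also assumes equilibrium and no interfering substances.

In practice, a tight binder can show no shift until exhaustive dialysis, after which it shifts about 10 °C. The evidence is limited, largely to one arginine-binding protein. Carryover may contribute, or imidazole or nickel may interfere, and the equation cannot settle which.

Since dialysis addresses both, the practical step holds under either explanation, although success is not assured. Perform four consecutive dialyses with strong agitation and rescreen the original metabolites before accepting a negative.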